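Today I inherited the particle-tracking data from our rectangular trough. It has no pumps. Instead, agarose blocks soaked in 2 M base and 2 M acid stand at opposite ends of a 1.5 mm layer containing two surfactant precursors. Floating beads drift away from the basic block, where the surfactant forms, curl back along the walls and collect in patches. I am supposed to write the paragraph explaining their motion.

Writing "Marangoni flow" now could credit the surfactant with currents that exist without it. Even without pumps, these blocks release dense solutions that may drive buoyant circulation.

I will keep both blocks and the depth the same, and drop each precursor in turn. I will measure bead speeds and patch formation separately. Currents surviving both omissions do not require the surfactant, although patches that vanish may. Before naming buoyancy instead, I will check that matching the densities of the soaking solutions and bath weakens the currents.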